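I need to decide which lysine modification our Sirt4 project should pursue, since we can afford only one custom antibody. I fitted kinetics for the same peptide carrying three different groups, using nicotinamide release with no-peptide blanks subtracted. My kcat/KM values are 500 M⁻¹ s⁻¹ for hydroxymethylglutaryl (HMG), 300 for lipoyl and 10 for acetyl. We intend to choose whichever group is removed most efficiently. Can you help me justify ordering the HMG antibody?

Nicotinamide release counts NAD⁺ molecules cleaved, and cleavage happens before any acyl group is removed. HMG peptide is a good Sirt4 substrate, yet it also stimulates hydrolysis that leaves the lysine modified. Your blanks miss this because the peptide is the trigger. If only about 40% of the HMG signal is productive, your 500 becomes roughly 200, which could put it behind lipoyl. Hold the order until you have done the following.

1. Set up each of the three peptides under your kinetic assay conditions, with a no-peptide blank. Measure nicotinamide and peptide conversion over exactly the same interval, allowing enough time for the slow acetyl reaction to give measurable product.

2. Quench the initial and final aliquots with an equal volume of 0.5% trifluoroacetic acid. Quantify acylated and deacylated peptide by reverse-phase HPLC or LC-MS against standards, and correct for dilution.

3. For each substrate, calculate the coupling fraction, f = deacylated peptide formed / blank-corrected nicotinamide released. Lipoyl needs its own value, since neither of the other groups predicts its behavior.

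4. Verify that substrate consumed equals product formed and that acetyl gives f close to 1. If acetyl is also low, investigate calibration and peptide recovery before interpreting anything else.

5. Repeat at another time point and at peptide concentrations below and above KM. If f holds steady, multiply each kcat and kcat/KM by its own f. If it drifts, fit the kinetics to directly measured product instead.

6. Rank the corrected efficiencies with their uncertainties. On your figures, HMG leads only if its f exceeds 0.6 times the lipoyl value. Before citing published constants in support, check whether they were corrected too.

The evidence behind 40% is limited, and the fraction may change with sequence or conditions. It is enough to put your ranking in doubt, but your own measurements should decide the purchase.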